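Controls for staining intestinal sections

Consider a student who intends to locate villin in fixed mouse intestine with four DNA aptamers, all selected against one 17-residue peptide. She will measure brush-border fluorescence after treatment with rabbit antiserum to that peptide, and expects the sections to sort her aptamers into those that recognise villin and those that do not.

This control is informative mainly when staining disappears. A short peptide can accommodate polyclonal antibodies and an aptamer together, so a bright section may still reflect correct binding. An exposed site is the likely reason that a PTEN aptamer can resist rabbit antiserum in fixed mouse cerebellum. Whether villin behaves similarly must be measured.

She should immobilise immune and pre-immune antibodies on protein A beads, wash, and expose half of each to 3 µM peptide. All portions then receive 1 µM aptamer. Each incubation lasts an hour and ends with three washes. DNA released by 0.15 M NaOH is neutralised with equimolar HCl and counted in replicate against real-time PCR standards. Peptide-dependent enrichment restricted to immune beads demonstrates a free site. A flat result calls for confirming capture and leaves specificity unsettled.

Recognition is then assessed by competing 250 nM aptamer with a 50-fold molar excess of recombinant villin, before and during staining, and by blotting a pull-down, each beside an unrelated aptamer. Cross-reactive aptamers can pass both, making knockout intestine the stronger test. She should carry her unblocked candidates through these checks before rejecting any.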